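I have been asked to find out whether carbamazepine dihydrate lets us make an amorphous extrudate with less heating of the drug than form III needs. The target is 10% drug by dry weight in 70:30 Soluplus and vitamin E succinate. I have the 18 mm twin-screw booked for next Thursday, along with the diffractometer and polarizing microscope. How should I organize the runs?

My instinct is to tumble each drug form with the excipients and use one hopper. But hands-on experience says the dihydrate loses its edge that way, so I could reject it wrongly. Kneaded hard into polymer that is already molten, it goes amorphous at 60 °C, whereas form III leaves traces even at 140 °C. Perhaps losing water disorders it briefly, and the melt must be there before it recrystallizes.

I need to start early: stir the drug in water for 48 hours, filter, dry for 6 hours at 0 °C and 2500 mTorr, and keep it at room temperature and 56% relative humidity.

The feed order matters most. I'll melt the excipients through two kneading elements at 140 °C, then meter drug in separately, right before a 90° kneading element beside a large-pitch conveying element. Port, remaining barrel and die go to 60 °C, at 200 rpm and 6 g/min total. Cooling raises torque about sevenfold, so I'll check the drive limit.

Both forms get that treatment. Since diffraction misses trace crystals, I'll choose between them by microscopy.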